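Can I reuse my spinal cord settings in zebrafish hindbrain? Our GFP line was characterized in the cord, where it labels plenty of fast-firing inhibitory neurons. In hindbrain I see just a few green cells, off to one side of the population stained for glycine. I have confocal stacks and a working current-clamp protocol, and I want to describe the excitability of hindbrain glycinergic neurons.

Best answer: First find out what those green cells are. A transgene can capture different subsets in different regions, so a few oddly placed cells may be another type altogether. The mouse line G42 does this, marking fast-spiking cells in neocortex but adapting cells with several times the resistance in piriform cortex. Allowing wider margins around your spinal values would still leave you assuming the identity.

Count GFP cells against the glycine stain, noting position and overlap. When patching, measure input resistance with a small pulse, then set each increment to the desired voltage change divided by resistance. A 1 GΩ cell needs only 5 pA for 5 mV.

Patch green spinal cells in the same preparation, since normal firing there argues against damage or poor technique. Most importantly, record hindbrain neurons labeled by a broad glycinergic reporter. Z-score resistance, time constant, rheobase, spike width, maximum rate, adaptation, sag and interval variability, then apply Ward's clustering. If your cells group apart, describe them as their own population and use the broad reporter for your original question.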